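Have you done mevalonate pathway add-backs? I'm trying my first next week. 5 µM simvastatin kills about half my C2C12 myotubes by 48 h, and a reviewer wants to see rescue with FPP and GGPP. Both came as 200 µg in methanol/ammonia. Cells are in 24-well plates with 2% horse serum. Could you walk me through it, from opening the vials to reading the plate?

I haven't done bench work myself, but the usual approach is to add each at 10 µM together with the simvastatin. Expect GGPP to rescue and FPP to do little, because converting FPP to GGPP needs IPP, which statins also deplete.

Let the vials warm, spin briefly, then aliquot and store tightly capped at −20 °C. If they are 1 mg/mL ammonium salts, FPP is about 2.3 mM and GGPP 2.0 mM, so use 2.2 and 2.5 µL per 500 µL well, premixed in warm differentiation medium. Match the solvent, about 0.5%, in all wells. If it bothers the cells, dry aliquots under nitrogen and redissolve in medium just before use.

Run triplicates of vehicle, statin, statin plus FPP, statin plus GGPP, each isoprenoid alone, and statin plus 100 to 200 µM mevalonolactone as the positive control. Treat at your usual differentiation day and replace everything at 24 hours.

At 48 hours, photograph the wells, then run your original viability assay, normalized to vehicle. Measure myotube number and diameter too, since surviving myoblasts can mask losses. Repeat in three independent differentiations.

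If mevalonate rescues but GGPP doesn't, try 20 µM from a fresh aliquot. Loss of unprenylated Rap1A on a blot confirms that it got in.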